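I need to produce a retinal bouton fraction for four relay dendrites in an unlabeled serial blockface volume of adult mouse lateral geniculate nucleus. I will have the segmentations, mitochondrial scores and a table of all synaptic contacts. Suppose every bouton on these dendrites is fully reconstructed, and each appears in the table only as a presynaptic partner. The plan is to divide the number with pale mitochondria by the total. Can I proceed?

I should first recall when that calculation misleads. In this kind of material, F2 boutons, the terminals of interneuron dendrites, overlap retinal boutons in volume, and some have pale mitochondria. They can therefore swell a count based on looks. The concern is greatest at triads, where a retinal bouton contacts both a relay dendrite and an F2 bouton that contacts the same dendrite. Different labs have different results, so what matters is a check of my own boutons.

That check asks whether a bouton receives synapses as well as making them, and the table already answers it. It covers all contacts, and none of my boutons is ever on the receiving side. An empty record would leave the question open for a bouton cut by the edge of the volume, because its input might lie outside. These are all complete. There is no F2 input to remove, and the ordinary calculation holds.

The work is therefore short:

1. I will list the boutons contacting each of the four dendrites, entering each once per dendrite even if it makes several synapses there.
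2. I will count those scored as having pale mitochondria. Small ones stay in, since a size requirement would discard many pale boutons.
3. I will divide the pale count by the total bouton count for each dendrite, and give both counts beside the fraction.
4. I will describe the pale boutons as putatively retinal, as is appropriate for identification without a label.
5. I will state in the methods that all boutons were reconstructed in full and that none received a synapse.

Nothing needs subtracting or rescoring. I am going ahead with pale boutons over total boutons.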